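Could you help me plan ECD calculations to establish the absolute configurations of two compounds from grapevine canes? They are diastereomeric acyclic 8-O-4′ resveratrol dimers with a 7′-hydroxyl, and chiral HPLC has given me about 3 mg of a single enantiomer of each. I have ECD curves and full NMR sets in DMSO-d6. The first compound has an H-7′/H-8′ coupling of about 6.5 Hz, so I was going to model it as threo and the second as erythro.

You could end up matching a convincing calculated curve to the wrong diastereomer. In DMSO, both forms of these dimers have couplings a little above 6 Hz, so your first compound could just as well be erythro. Neither ROESY nor making a 7′-ether will resolve that. Settle the relative configurations before computing.

First, make sure both carbon spectra were recorded under identical conditions, and find C-7′ and C-8′ through HSQC and HMBC. Provisionally assign threo to the compound with both signals further downfield, usually by 0.5–1 ppm. Avoid literature values from other solvents, because the solvent effect can exceed this gap.

Next, recover both samples and measure their H-8′ doublets in acetone-d6. H-7′ is less convenient because the hydroxyl can split it further. Your threo candidate should show about 7 Hz and its partner a little under 6 Hz.

If the criteria agree, calculate ECD for those diastereomers, bearing in mind that the assignment rests on limited NMR precedent without crystallographic support. If they conflict, model both possibilities for each compound and report the configurations as tentative.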